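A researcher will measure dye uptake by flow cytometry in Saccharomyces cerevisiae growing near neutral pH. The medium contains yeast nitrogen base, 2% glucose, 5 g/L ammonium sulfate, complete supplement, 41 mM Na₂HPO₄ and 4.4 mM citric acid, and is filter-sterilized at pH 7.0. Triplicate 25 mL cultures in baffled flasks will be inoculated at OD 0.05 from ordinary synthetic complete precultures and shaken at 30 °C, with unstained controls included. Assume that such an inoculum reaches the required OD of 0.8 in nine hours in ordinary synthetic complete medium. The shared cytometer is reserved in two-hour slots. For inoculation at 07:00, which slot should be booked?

Going from OD 0.05 to 0.8 takes four doublings, so nine hours corresponds to 2.25 hours per doubling, including any lag. In ordinary synthetic complete medium, the cultures would be ready at 16:00. That time carries over only if the buffered medium supports the same growth.

Carbon, nitrogen and oxygen give no reason for delay, since 2% glucose and 5 g/L ammonium sulfate are ample at this density and the flasks are baffled. The buffer contributes 82 mM sodium, a small osmotic load that would matter little in acidic medium. Filter sterilization avoids the precipitation and sugar degradation that autoclaving at this pH would encourage.

Next, consider whether the cells will simply acidify their surroundings. Ordinary synthetic medium starts acidic and becomes more so, which suits yeast. Here, 41 mM phosphate is close to its pKa, and growth to OD 0.8 releases only a few millimolar of acid. The cultures will therefore stay near neutrality throughout.

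That sustained pH changes the answer. Yeast uses the proton gradient across its plasma membrane to import amino acids and other nutrients and to expel sodium, and at pH 7 the chemical part of that gradient nearly vanishes. Iron and copper also become harder to acquire. Cells arriving from an acidic preculture must first adapt, and will probably divide more slowly afterwards. The penalty depends on the strain and cannot be calculated from the recipe. As a planning estimate, an extra hour of lag and three hours per doubling give thirteen hours. At 16:00, such a culture would be near OD 0.3.

The slot to book is 20:00 to 22:00. A delay beyond 16:00 is very likely, but the particular slot is only a moderately confident estimate, with an error of a few hours either way. The one precaution is to follow the OD of a single flask beforehand, using the same medium and preculture, while the reservation can still be moved.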